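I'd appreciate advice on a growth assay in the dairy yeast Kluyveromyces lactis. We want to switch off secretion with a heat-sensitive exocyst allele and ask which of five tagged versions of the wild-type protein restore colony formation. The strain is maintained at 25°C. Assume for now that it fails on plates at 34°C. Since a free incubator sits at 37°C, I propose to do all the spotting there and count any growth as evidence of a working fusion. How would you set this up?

Growth on a warm plate arises from whatever activity the mutant protein retains, together with everything else that heat changes in the cell. The net result need not worsen with each degree. In Saccharomyces cerevisiae deleted for BOI1 and BOI2, some plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C, so 35°C is used to restrict them. The effect is known in BY4741/2 and isn't established for your species or gene. Still, if your mutant grew unaided at 37°C, even a dead fusion would pass.

Begin by spotting identical serial dilutions of the mutant and its parent on matched plates at 25°C, 34°C and 37°C. Measure the incubator temperatures and compare the plates after two days, or once the parent has grown up.

Then test the fusions where the mutant failed and the parent grew well, putting an empty-vector control on each plate. Count a fusion as working when it grows and that control does not. Take the free incubator if your mutant and parent pass this check at 37°C, and otherwise stay at 34°C.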